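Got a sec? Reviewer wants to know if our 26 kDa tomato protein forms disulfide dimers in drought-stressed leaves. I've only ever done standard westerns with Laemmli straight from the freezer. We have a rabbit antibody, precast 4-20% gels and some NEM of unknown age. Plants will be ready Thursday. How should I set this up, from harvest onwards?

Block free thiols during extraction, then run each sample with and without reductant. Buy fresh NEM if possible, since it hydrolyzes with moisture, and make new Laemmli without BME or DTT, as your freezer stock probably contains one.

On Thursday, snap freeze leaves from at least three droughted and three watered plants at the same time of day. They will keep at -80°C if the NEM is late. Grind 100 mg frozen, add 1 mL cold 10% TCA, leave 30 minutes on ice, spin, and wash twice with cold acetone. Dissolve the briefly dried pellet in 200 µL of 100 mM Tris pH 7, 2% SDS, 1 mM EDTA and 40 mM NEM, freshly dissolved in ethanol. Check the pH, incubate 30 minutes at room temperature, and spin.

Measure protein by BCA, split into Laemmli with or without 100 mM DTT, and heat at 70°C for 10 minutes. Load about 20 µg, leaving empty lanes between sets because DTT diffuses.

Look for a band near 52 kDa that disappears with DTT as the monomer strengthens. Rubisco's large subunit runs there and can mask a dimer or mimic one, since some antibodies give more background on it without reductant. Photograph the Ponceau, overlay your signal, and load less if necessary. Suspect background if the band matches Rubisco and the monomer is unchanged. Include unreduced knockout extract if available, or probe spare unreduced lanes with preimmune serum, an unrelated rabbit antibody and secondary alone. A band that passes these checks supports a disulfide-linked complex, but calling it a homodimer needs further evidence, such as immunoprecipitation with mass spectrometry.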